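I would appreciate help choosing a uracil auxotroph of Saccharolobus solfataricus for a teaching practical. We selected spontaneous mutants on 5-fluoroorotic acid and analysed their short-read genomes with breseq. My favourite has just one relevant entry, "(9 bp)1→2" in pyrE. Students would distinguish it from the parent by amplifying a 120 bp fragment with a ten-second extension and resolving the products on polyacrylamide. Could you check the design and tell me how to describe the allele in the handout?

Establish the allele's size before building the practical around it. This organism has very active insertion sequences, and your mutant probably carries one in pyrE. Many elements duplicate their target and end up between the copies, yet breseq can report just the duplication. Your expected 129 bp product could really exceed a kilobase and fail to amplify in ten seconds.

I would proceed as follows.

1. Collect the short one-to-two-copy calls from all your mutants. Compare their lengths with the target duplications of your strain's elements, or look for sizes repeated at unrelated sites. Regard matches as probable insertions, even when they look in-frame, as yours does. A change within a homopolymer or existing repeat points towards slippage.
2. View the pyrE reads, including mates and clipped portions. Insertion makes the left and right flanks continue into opposite ends of an element. A simple duplication yields reads with both copies adjacent and unique DNA on both sides.
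3. Amplify mutant and parent using unique flanking primers and an extension sufficient for several kilobases, then run an agarose gel. Include a representative of each other duplication length. An element generally adds 0.5–2 kb and sometimes more than 3 kb. Nine bases alone will scarcely change the band.
4. Sanger-sequence the product from both ends to determine the element, its orientation and the repeats. The nine-base length cannot identify it.
5. Work out the product size as parental length plus element length plus one target. A 1,300 bp element, for example, would give 120 + 1,300 + 9 = 1,429 bp.
6. If it is confirmed, describe pyrE as interrupted and show the element between its repeats. Record the duplication and associated junctions as a single mutation, and mark untested alleles as inferred.

The evidence for this reporting behaviour comes from one Halobacterium strain and an older breseq release. Your allele could still be a true tandem duplication, in which case your original design is reasonable.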